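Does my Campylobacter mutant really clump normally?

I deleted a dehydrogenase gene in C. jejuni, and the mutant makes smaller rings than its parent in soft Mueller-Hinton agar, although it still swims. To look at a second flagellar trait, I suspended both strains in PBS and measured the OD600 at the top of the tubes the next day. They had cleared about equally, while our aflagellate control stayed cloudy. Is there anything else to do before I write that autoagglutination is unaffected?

Best answer: How much C. jejuni settles depends on the liquid it is suspended in as well as on its flagella. A partly impaired mutant can look like its parent in PBS, and even in plain Mueller-Hinton (MH) broth. Your cloudy control shows only that you can detect complete loss of flagella. Before writing that sentence, repeat the assay in MH broth with 0.002% Tween-20 and read it at 24 hours.

1. Harvest overnight growth from MH agar into MH broth. Use the parent, the aflagellate control and ideally three independent mutant clones, since phase variation can make one clone misleading.
2. For each, prepare three glass tubes holding 5 mL at an OD600 of 1.0, including 10 µL of 1% Tween-20 per tube.
3. Remove the top 1 mL straight away and read its OD600 against the same medium.
4. Leave the rest undisturbed in air at room temperature.
5. Gently sample the top 1 mL at 24 hours and again at 48 hours.
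6. Calculate percent autoagglutination as 100 × (initial OD − later OD) / initial OD.

A partial defect will fall between the parent and the control. Base your comparison on 24 hours, because a slow mutant can catch up by 48.

Run PBS and plain broth alongside on the first attempt. If parent and mutant have both cleared by 24 hours, add earlier readings from separate tubes. Then fix the conditions, repeat with fresh cultures and report every medium you tried. Back up the result with complementation, flagellar counts by electron microscopy and swimming in 0.4% MH agar.

The detergent may weaken adhesion enough to expose a difference in rate, but that idea is untested. Support for the recipe is limited to one gene, so your pilot is how you learn whether it suits yours.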